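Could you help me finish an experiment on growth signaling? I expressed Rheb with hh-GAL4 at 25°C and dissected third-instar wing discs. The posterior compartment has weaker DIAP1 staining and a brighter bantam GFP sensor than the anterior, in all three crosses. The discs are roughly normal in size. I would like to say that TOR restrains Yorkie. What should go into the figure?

The figure most needs a measurement of Yorkie (Yki) transcriptional output. High TOR can lower DIAP1 protein and bantam activity with no detectable loss of Yki activity. Both oppose apoptosis, so a response promoting death could lower them together, and more crosses would not identify the cause.

1. Cross in fj-lacZ, ex-lacZ and a minimal Yki-responsive diap1 enhancer reporter. Compare posterior-to-anterior signal in Rheb and driver-only discs. Include Yki knockdown to show that each reporter can reveal a decrease.
2. Stain DIAP1 in the diap1 reporter discs. Less protein with steady transcription points to regulation that bypasses Yki.
3. Interpret Yki localization and S168 phosphorylation only alongside those reporters. If you add TOR inhibition, expect pouch Yki to become more nuclear and less phosphorylated even as its binding and output fall. Also, ex-lacZ can miss that fall at 25°C yet show it at 29°C.
4. If readouts conflict, perform Yki chromatin immunoprecipitation at diap1 and bantam, with IgG, unrelated-locus and Yki-knockdown controls. Collect 150–200 discs per genotype, and expect only two- to threefold enrichment at diap1 in normal discs. To get enough TOR-inhibited tissue, induce inhibition throughout grown discs 8–10 hours before dissection.
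5. Stain for active caspase, since death may be hiding extra growth. Restore DIAP1, bantam or both at levels that cause no overgrowth alone, and see whether the Rheb discs enlarge.

Claim that TOR restrains Yki only if the reporters fall, ideally with reduced occupancy and unchanged unrelated genes. For now, report the two decreases and say that a Yki-independent explanation is favored. That explanation rests on limited, largely qualitative negative evidence, and its mechanism is unknown, so your knockdown control matters.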